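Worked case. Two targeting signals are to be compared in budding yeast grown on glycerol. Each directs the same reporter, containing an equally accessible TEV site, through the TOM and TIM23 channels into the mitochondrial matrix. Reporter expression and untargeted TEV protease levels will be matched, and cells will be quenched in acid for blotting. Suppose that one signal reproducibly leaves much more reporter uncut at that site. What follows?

The assay relies on a membrane ending contact between enzyme and substrate. That can fail where the two cross as a complex. Peroxisomes accept folded assemblies, and TEV probably enters them on its substrate, so blots can hide import differences and the severed fragment must be located by imaging.

Such carriage requires binding to survive the crossing. This reporter threads through TOM and TIM23 as an unfolded chain, leaving any bound protease behind, and the protease has no signal of its own. Arrival therefore ends the opportunity for cutting. Read the blot as usual: the signal leaving more uncut reporter removes it from the cytosol sooner.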